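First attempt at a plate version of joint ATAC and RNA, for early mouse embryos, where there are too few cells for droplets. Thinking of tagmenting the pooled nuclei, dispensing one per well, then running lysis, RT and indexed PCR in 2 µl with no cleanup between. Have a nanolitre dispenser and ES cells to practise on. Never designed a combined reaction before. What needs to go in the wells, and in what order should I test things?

Build the 2 µl by sequential additions, because leftover Tn5 can cut again when lysed chromatin meets magnesium. Stop tagmentation with 20 mM EDTA, wash, then try these starting conditions under oil:

- Dispense nuclei into 0.4 µl containing 0.1% Triton, RNase inhibitor, barcoded UMI oligo-dT and thermolabile proteinase K. Incubate at 37°C for 15 minutes, then 55°C for 10.
- Bring to 0.8 µl with RT buffer, Maxima H Minus (2 U/µl), fresh inhibitor, 0.5 mM dNTPs and 2 µM template-switching oligo (final concentrations). Hold at 42°C for 90 minutes.
- Bring to 2 µl with PCR mix, indexed ATAC primers and cDNA primers with distinct handles. Gap-fill at 72°C for 5 minutes before denaturing, using a polymerase already active then, and try 18 cycles.

Pool, clean and split, fragmenting only the cDNA library. Biotinylated cDNA primers help separate them.

Test on ES cells in this order:

1. Run each assay alone on 10 to 50 nuclei, reading out by qPCR.
2. Combine them, titrating magnesium and primers, with no-RT, no-Tn5 and empty controls.
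3. Sequence single nuclei, checking TSS enrichment, fraction of reads in peaks and genes detected.
4. Rehearse with embryo-sized pools.

If ATAC background rises with magnesium despite the protease, try 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked, adapter-complementary oligo during RT to suppress leftover Tn5 and free adapters. These are droplet concentrations, so retitrate and check that indexing still works.

If one library dominates, split after RT. For preimplantation embryos, remove the zona and polar bodies, expect abundant mitochondrial reads, and wash by pipetting through drops to avoid pelleting losses.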